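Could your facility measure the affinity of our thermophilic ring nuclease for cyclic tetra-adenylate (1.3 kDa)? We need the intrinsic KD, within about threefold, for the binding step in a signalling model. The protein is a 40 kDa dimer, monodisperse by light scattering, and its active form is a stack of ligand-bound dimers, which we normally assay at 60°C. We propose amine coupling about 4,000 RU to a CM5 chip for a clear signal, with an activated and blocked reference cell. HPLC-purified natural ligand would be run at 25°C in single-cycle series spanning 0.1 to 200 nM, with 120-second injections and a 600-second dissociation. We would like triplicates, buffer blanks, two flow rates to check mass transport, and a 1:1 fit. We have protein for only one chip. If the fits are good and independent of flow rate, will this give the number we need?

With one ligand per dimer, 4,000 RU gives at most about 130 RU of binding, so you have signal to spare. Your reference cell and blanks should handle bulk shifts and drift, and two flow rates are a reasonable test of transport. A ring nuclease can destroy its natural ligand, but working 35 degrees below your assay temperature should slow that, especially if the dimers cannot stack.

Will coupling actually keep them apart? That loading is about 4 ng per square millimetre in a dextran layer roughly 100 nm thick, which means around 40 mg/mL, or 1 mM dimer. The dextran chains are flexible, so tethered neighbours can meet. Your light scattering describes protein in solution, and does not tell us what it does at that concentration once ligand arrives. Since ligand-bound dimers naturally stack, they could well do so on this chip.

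That leaves only the lower temperature protecting your ligand, and cleavage has to be slow compared with dissociation. A tightly bound ring may stay for many minutes, so even a sluggish stack could cut it first. The departing products would look like dissociation and inflate the KD, without necessarily spoiling the 1:1 fit or the agreement between flow rates. How much this matters is known only from experimental measurement, and there is little of it, but binding can appear roughly fiftyfold too weak at 25°C.

I would not rely on the proposed surface for threefold accuracy. Let us divide your chip into a reference and cells of about 150, 400 and 4,000 RU, the lowest giving a small but usable 5 RU. Alongside the natural ligand, we should run a fully 2′-fluoro analogue that the enzyme cannot cut. Turnover would show as a natural-ligand KD that falls with density while the analogue's stays constant. If no plateau appears, we will have an upper bound, with the analogue as an imperfect surrogate. If the two sparse cells agree with each other and with the analogue, put that value in your model, labelled as measured at 25°C.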